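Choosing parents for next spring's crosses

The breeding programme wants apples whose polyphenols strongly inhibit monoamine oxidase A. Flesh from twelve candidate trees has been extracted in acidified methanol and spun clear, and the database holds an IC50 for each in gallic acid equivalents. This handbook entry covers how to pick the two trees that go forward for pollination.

1. Postpone ranking. These extracts can carry thaumatin-like protein, and that fraction also inhibits the enzyme, so crude values could favour the wrong parents.
2. Examine every extract by Coomassie-stained SDS-PAGE for a band near 33 kDa, because evidence across cultivars is lacking.
3. Remove protein by non-denaturing gel filtration. Collect well beyond one column volume, since polyphenols lag.
4. Verify that the polyphenol pools lack the band, remeasure their phenolics, and assay them beside the protein fraction and matched blanks.
5. Choose parents from those pools' measured potencies. Subtracting an estimated protein contribution is unreliable because effects may not add.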